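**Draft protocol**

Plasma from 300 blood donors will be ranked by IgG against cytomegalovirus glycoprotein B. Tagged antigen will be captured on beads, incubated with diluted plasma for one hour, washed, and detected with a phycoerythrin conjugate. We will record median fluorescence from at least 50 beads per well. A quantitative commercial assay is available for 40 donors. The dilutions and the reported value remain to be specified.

**Comments**

The open item commits us to a view of what a flat curve means. Flattening shows that one sample has stopped gaining signal, but it doesn't show that all samples stop at the same place. Where they don't, reporting each one's midpoint removes a real difference between them. The customary EC50 would thus promote donors with low plateaus relative to donors with high ones.

With tag-captured viral antigens, plasma plateaus can lie orders of magnitude apart. Signal near the top can still measure antibody level, and can agree with an independent assay much better than EC50. This is unexplained and comes from a single laboratory, so please add a pilot:

1. Titrate 40 donors, weak to strong, through eight fourfold dilutions from 1/25, with antigen-free beads in every well.
2. Overlay the unscaled curves. If plateaus differ widely, keep height in the readout and don't impose a common top.
3. Calculate the area under each empty-bead-subtracted curve over the same log-dilution range, and log(antigen/empty) at 1/100.
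4. Compare both, and EC50, with the commercial results by Spearman correlation, checking the plots for flattening among strong samples.
5. If 1/100 performs as well as the area, use it for the remaining donors, titrating a positive pool on every plate.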